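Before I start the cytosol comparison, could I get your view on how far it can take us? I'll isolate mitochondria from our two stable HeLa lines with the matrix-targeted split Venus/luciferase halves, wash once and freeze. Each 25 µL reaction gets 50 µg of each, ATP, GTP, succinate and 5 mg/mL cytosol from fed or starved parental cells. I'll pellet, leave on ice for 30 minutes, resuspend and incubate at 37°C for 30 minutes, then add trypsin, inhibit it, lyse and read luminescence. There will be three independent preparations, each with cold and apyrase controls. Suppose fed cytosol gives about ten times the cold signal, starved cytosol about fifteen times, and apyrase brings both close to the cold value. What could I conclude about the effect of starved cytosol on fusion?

You could conclude that starved cytosol supports roughly 50–60% more energy-dependent fusion signal than fed cytosol in this assay, provided the difference holds across your three preparations. Subtracting the cold background gives 14 against 9, or about 1.6-fold.

Could the halves meet without fusion? ATP, succinate and 37°C also support protein import, and cold or apyrase would suppress that too, so those controls alone wouldn't distinguish it. But import needs a supply of halves that still carry their targeting sequences. Yours are already in the matrix, where those sequences are cleaved off, so anything leaking from mitochondria damaged by freezing would be a poor import substrate. The cytosol comes from parental cells and supplies no reporter, and any precursor surviving the wash should be tiny beside the accumulated matrix pool. I can't see that producing a signal ten to fifteen times background. Leaked halves that pair up outside are dealt with by the trypsin before lysis.

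That leaves matrix mixing, which requires both outer and inner membranes to fuse. Both arms get the same mitochondria, cytosolic protein concentration and added energy supply, so the difference is reasonably assigned to the cytosol. Go ahead as planned, run fed and starved side by side, and report the background-subtracted ratio for each preparation. A consistent increase would mean that cytosol from starved cells promotes more mitochondrial fusion in vitro over those 30 minutes.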